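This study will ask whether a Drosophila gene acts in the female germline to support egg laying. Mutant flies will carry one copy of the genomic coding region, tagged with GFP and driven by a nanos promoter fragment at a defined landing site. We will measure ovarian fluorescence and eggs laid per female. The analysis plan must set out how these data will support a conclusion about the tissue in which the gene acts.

Confinement will be measured before rescue is interpreted. In C. elegans, a germline promoter driving single-copy genomic rme-2 can also give intestinal signal. That does not predict the same in flies, but it makes signal outside the germline a risk to check, since egg counts cannot show which tissue supplied the activity.

We will image ovaries, gut and other somatic tissues from transgenic and age-matched untagged females raised on the same food. Settings will be identical, in green and in a second channel. A clear excess in green alone, away from germ cells, will count as tag. Signal matching the controls in brightness and pattern will count as autofluorescence.

If somatic tag is found, we will first try cDNA with synthetic introns at the same landing site, then repeat imaging and egg counts. Persistent signal will direct us to the promoter, other retained sequence, the landing site or protein transport. We will assign germline action only from a line that rescues without detectable somatic tag.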